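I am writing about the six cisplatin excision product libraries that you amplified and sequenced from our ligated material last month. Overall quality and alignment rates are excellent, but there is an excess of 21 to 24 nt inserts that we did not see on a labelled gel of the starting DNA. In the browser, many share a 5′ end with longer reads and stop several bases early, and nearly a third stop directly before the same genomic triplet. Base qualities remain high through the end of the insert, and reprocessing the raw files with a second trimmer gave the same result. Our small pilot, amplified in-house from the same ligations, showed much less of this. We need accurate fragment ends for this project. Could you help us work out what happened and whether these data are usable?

The most likely explanation is mispriming during our amplification. A fragment that missed 3′ adapter ligation can still amplify if the primer anneals to insert bases resembling the adapter's start. Trimming then removes those bases, leaving a shortened read with the same 5′ end. That would explain the recurring triplet, and your gel and pilot both point to a step after ligation. I am sorry for the trouble this has caused.

The quickest check is whether the triplet matches the first three bases of the 3′ adapter (TGG in standard XR-seq), followed by inspection of affected reads before any trimming. A full adapter beginning where the triplet should be supports mispriming. If the delivered reads are already shortened, we should regenerate them with adapter trimming disabled, since upstream clipping would affect both of your trimmers. Preferential recovery of short inserts during PCR or size selection is also possible, but would not readily explain the triplet.

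Could you send your pilot's primer sequences, polymerase, annealing temperature and cycle number, and tell us how much ligated material remains? The polymerase could explain the difference, as KAPA HiFi can misprime this way and standard Taq may be less prone, though any replacement needs testing. I suggest amplifying one or two ligations under both protocols, alongside a higher annealing temperature and a primer set back from the junction, then sequencing them shallowly together. We would compare the fraction of ends preceding the triplet and, if needed, repeat all six under the best conditions, with minimal cycles. This must start from the ligations, as the truncations are permanent in the amplified libraries. If material is scarce, your pilot protocol is the safest choice.

Please do not use the unfiltered data for 3′ incision positions, product lengths or lesion positions measured from that end. The 5′ ends and regional repair profiles are probably usable, subject to agreement with your pilot. If the triplet matches the adapter, you can probably rescue the 3′ analysis by excluding reads ending directly before it at every length, since truncated and real lengths overlap. Do not extend them, as their true ends are unknown. This also removes roughly 1 to 2% of real ends, so apply the same exclusion to background sites, and treat any remaining adapter-like motif as suspect. If the filtered lengths still disagree with your gel and similarly filtered pilot, or you need ends at that triplet, I recommend reamplifying and resequencing.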